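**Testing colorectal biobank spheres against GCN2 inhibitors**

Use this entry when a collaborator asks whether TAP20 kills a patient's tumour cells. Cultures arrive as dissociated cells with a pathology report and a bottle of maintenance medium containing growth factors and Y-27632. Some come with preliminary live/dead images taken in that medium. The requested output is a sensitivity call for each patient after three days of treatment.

1. Grow compact spheres for about three days, then wash out Y-27632. Dosing straight into maintenance medium can eliminate core killing and mimic resistance.
2. Apply vehicle or 5 µM TAP20, each with and without Y-27632. This is the essential comparison. Support for masking is narrow and results vary by lab, so establish it locally.
3. Check survival, size and compaction after withdrawal, since changes would confuse the comparison. Record the washout time, as the necessary interval is unknown.
4. Use rich medium, because the spheres' own gradients supply the stress.
5. Stain at 72 hours and measure core and rim separately, so healthy rims cannot dilute the signal. Corrected dead-cell fluorescence equals integrated density − (object area × mean background). An increase over matched vehicle only without Y-27632 indicates masking. Confirm apoptosis with cleaved PARP.
6. Determine TP53 status and run responsive wild-type spheroids, because mutants may survive even after washout.
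7. For persistent negatives, verify drug activity through blockade of starvation-induced ATF4. Glutamine restriction remains exploratory, because inhibition can bring either protection or death.
8. Label negatives obtained only with Y-27632 “sensitivity undetermined,” since replication cannot reveal an artefact shared by every well.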